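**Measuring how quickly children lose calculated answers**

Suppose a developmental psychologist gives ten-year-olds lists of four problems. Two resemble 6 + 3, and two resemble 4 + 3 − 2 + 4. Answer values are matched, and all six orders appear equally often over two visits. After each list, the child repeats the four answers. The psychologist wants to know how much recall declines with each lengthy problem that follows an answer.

Such data arise from two events: producing an answer and holding it through later work. Problem length affects both. Children recall multi-step answers less well, although retention starts only when the calculation ends. Intermediate totals may compete with the result, but that account is untested.

Now consider the first position. A short problem there is followed by two long ones, whereas a long problem is followed by only one. The more memorable answer always waits longer, so a simple delay comparison understates forgetting and may reverse it. Balanced orders and matched values leave this link intact.

The remedy is to assign each problem's length independently, allowing zero to four long problems per list. Score against the child's own answers and fit:

logit(P correct) = child intercept + categorical position + visit + b × own problem long + d × number of later long problems.

The coefficient b measures the own-problem cost, while d measures loss through time and interference together. If omitting b pushes d toward or above zero, suspect masking. Examine positions and visits separately before pooling.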